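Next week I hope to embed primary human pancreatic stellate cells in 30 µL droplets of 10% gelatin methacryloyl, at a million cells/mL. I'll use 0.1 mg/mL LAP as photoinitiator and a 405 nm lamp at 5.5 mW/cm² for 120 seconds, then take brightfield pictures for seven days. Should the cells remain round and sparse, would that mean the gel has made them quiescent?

You couldn't conclude that. Your LAP and light doses, applied together, halt growth and cause extensive death in human pancreatic stellate cells. Brightfield pictures won't reliably separate those cells from resting ones.

While the cells are still in the flask, add the antioxidant N-acetylcysteine at 5 mM. That is 50 µL of a 1 M, pH 7 stock per 10 mL of medium. After two hours at 37 °C, rinse three times with phosphate-buffered saline, detach and pellet. Embed and cure promptly at your planned settings, then feed with normal medium. The droplets will still set.

Use a live/dead stain on spare droplets on days 1 and 7, and track counts and branching alongside it.

"Can I count on that to save my cells?"

It won't save all of them. In this cell type and formulation it improves survival and gives star-shaped, connected cells within a week. For human cells exposed without gel, expect day 7 viability near 70% instead of about half, though your droplets may give a different figure. Use the pretreatment from your first batch.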